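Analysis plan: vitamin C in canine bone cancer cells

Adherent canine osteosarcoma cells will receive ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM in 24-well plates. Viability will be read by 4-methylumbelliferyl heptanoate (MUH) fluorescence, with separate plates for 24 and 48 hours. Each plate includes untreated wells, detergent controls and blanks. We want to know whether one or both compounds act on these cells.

MUH fluorescence measures total esterase activity, so it follows cell number only while activity per cell is constant. In glioblastoma cells it can barely move under DHA while cell protein falls by up to about half, even though it detects ascorbate toxicity. That evidence is narrow, so we will test for a gap in our cells, especially at doses that look inactive.

Immediately after the MUH reading, we will wash the same wells twice with cold PBS and fix them in 10% trichloroacetic acid for 30 minutes at 4 °C. After four water rinses and drying, we will stain for 20 minutes with 0.4% sulforhodamine B (SRB) in 1% acetic acid, rinse with 1% acetic acid and dry again. Dye dissolved in 10 mM Tris base will be read at 520 nm minus 620 nm. Cells will be counted in parallel wells.

Both assays will be reported at every dose as 100 × (treated − blank) / (untreated − blank). Wherever SRB and counts fall without MUH, those two will decide the conclusion.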